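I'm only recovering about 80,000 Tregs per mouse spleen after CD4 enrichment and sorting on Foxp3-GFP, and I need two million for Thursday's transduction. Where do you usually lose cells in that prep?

The biggest losses are usually at CD4 enrichment and the sort. A spleen holds roughly one to two million Tregs, and recovering 300,000 to 600,000 is realistic. I'd check these in order:

- Enrichment loses cells when columns are overloaded or clogged. Use a total CD4 negative-selection kit, since naive kits deplete Tregs through CD25 or CD44.
- Sorting loses cells through aborts and poor collection. Filter, slow down until efficiency exceeds 80%, and collect into serum-coated tubes containing medium. Check that your gate includes dimmer GFP cells.
- Dissociation and red cell lysis can cost you early. Mash thoroughly in cold buffer with 2% serum and limit ACK to one or two minutes, expecting 60 to 100 million splenocytes.

On one spleen, count live CD4-positive, GFP-positive cells before enrichment, in both fractions afterward and in the collection tube. That will locate the loss in an afternoon.

For Thursday, pool spleens with peripheral and mesenteric lymph nodes from five or six mice if recovery improves, since your current yield would require 25 spleens. Sort by Tuesday to allow about 48 hours with CD3/CD28 beads and 2,000 U/mL IL-2 before retroviral transduction. Expect little expansion by then, so if you're short, transduce fewer cells at the same density and expand afterward.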